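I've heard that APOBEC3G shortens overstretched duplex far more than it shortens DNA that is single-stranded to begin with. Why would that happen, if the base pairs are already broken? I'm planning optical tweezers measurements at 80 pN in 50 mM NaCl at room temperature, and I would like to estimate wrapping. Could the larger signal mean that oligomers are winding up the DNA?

Under your conditions the difference is about tenfold, and it depends on the complementary strand, which stays attached when the duplex melts. Oligomerization isn't required. The F126A/W127A mutant, which is deficient in it, reaches about the same final shortening as wild type.

How the second strand produces the excess is less certain. The likely explanation is that bound protein couples the slack strand to the loaded one, and they split the tension. The resulting shortening would be x(F) − x(F/2), where

x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S).

Take a contour length L of 0.565 nm/nt, a persistence length p of 0.72 nm, a stretch modulus S of 800 pN and kT of 4.11 pN·nm. Extension is then about 0.60 nm/nt at 80 pN and 0.55 nm/nt at 40 pN. The difference, 0.05 nm/nt, is roughly the size of the melted-duplex signal. That agreement doesn't prove the mechanism, since having a second strand might instead allow real compaction.

Your procedure is the same in either case:

1. Tether the duplex and hold it at 50 pN.
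2. Remove the complement with the exonuclease activity of T7 DNA polymerase, leaving out dNTPs.
3. Wash into your 50 mM NaCl measurement buffer and record a baseline at 80 pN.
4. Add a near-saturating concentration of APOBEC3G, such as 50 nM, and let the extension settle.
5. Divide the decrease by the number of single-stranded nucleotides.

Expect a single exponential phase, whereas wild type gives two on melted duplex. Quote the force with your result, because the lone strand shortens about four times more at 10 pN than at 80 pN.

You can keep melted duplex for binding and monomer dissociation rates at 80 pN, which are similar on the two substrates. For wrapping, use the amplitude from step 5.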